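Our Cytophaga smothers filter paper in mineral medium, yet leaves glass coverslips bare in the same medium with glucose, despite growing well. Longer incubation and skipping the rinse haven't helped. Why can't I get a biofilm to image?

Your Cytophaga most likely needs cellulose as its surface. Cellulolytic Cytophaga bind to and glide along the fibres they digest, so cells fed dissolved glucose can grow well without settling on glass. Since skipping the rinse didn't help, I'd change the surface first.

1. Glass is probably a poor attachment surface. Use a thin cellulose that you can image, such as uncoated cellophane, lens tissue or a few teased filter paper fibres anchored to a coverslip with silicone. Boil and rinse cellophane before autoclaving to remove plasticisers.
2. Glucose may also reduce attachment. Make cellulose the only carbon source, and inoculate from a paper-grown culture so the cells are already adapted.

To separate these, incubate cellulose and a bare coverslip together, with and without glucose, for as long as your paper normally takes to colonise. Colonised cellulose beside bare glass in both points to the surface, while colonisation only without glucose implicates the sugar.

Sample early and daily, before the cellulose disintegrates. Phase contrast works well on cellophane, while SYTO 9 shows cells on fibres. Calcofluor white will outline the cellulose, but add it only at the end because it can interfere with degradation.

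If the thin substrates fail, use the filter paper that already works, and image its surface by confocal microscopy or fix it for SEM.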